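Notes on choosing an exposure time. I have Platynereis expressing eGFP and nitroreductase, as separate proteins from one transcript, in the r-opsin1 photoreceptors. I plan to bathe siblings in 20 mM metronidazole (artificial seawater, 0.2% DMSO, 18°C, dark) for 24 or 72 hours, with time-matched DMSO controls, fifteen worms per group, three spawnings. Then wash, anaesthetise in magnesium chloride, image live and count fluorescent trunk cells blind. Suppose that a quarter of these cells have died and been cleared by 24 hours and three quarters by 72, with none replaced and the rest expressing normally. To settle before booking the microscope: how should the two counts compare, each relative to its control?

The count will follow survival provided that living cells stay visible. Could metronidazole dim eGFP enough for survivors to be scored as dead? It absorbs mainly near 320 nm, well away from eGFP's excitation and emission, and it will be washed out before imaging. The chromophore is also buried inside a protein barrel. Reactive products do form in these cells, but they would have to disable most of the eGFP to hide a cell, and survivors expressing normally keep making more. Since I am counting cells, modest dimming would not change the score, so I can set this aside.

Dead cells have been cleared and none replaced, so neither fluorescent corpses nor new cells will pad the numbers. The time-matched controls account for age and solvent.

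The treated count should therefore be about 75% of its control at 24 hours and about 25% at 72 hours. Allowing for scatter between worms, the normalised 72-hour count will be about one third of the 24-hour count.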